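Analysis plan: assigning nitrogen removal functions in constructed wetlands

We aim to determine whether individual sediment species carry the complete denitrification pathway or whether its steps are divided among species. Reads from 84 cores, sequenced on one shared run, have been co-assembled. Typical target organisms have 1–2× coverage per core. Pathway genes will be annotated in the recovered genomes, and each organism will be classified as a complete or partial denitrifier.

Misplaced contigs could create or break apparent pathways, and at this depth noise and pseudocounts distort the log coverage used by binners such as CONCOCT. We will therefore bin contigs over 1 kb with MetaGen, fitting a multinomial mixture to raw read counts. All 84 cores will remain separate, because this model gains information from additional samples. Since support for its advantage is mixed, we will first compare both binners on simulated cores at matching depth. Pathways will be scored only after bins pass single-copy gene checks for completeness and contamination.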